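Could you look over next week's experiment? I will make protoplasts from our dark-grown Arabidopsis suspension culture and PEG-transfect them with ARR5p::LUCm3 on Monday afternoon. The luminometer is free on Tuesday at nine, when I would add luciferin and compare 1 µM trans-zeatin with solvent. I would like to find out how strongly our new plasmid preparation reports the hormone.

Move the measurement to Monday. By Tuesday this reporter will be brighter, but most of its response relative to background will be gone, and a good plasmid could look useless. A 6-hour rest gives less light and clearer induction.

Finish transfecting and washing by 10:00. At 16:00, add D-luciferin to 200 µM and record the baseline. At 17:00, add trans-zeatin or solvent and immediately resume reading for up to 10 hours. Compare the areas under the treated and mock curves by both ratio and difference. Book the luminometer from Monday at four.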